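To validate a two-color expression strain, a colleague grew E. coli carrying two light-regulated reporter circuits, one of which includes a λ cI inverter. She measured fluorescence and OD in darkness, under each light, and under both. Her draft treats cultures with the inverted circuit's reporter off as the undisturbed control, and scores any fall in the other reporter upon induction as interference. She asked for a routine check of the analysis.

The usual approach equates a silent reporter with an idle circuit, but an inverter keeps its reporter silent by making repressor. Her control cultures contain the most cI. That can reduce expression from the other circuit even though it has no designed cI target, and induction would then appear as a rise, which her scoring ignores.

She should first list the expected level of each intermediate regulator under every condition. If the partner also used cI, the two would share one pool and strong output would need both lights.

Next, at a fixed light setting that permits partner expression, she should divide the partner's background-corrected fluorescence per OD with the inverter output on by that with it off. A result above one suggests repressor-associated suppression, and one below suggests burden. A result near one does not exclude cancellation.

She should then test the same sensor without the inverter. Loss of the dependence implicates the inverter, although the light response reverses and maximal output can fall severalfold, leaving burden unmatched. The evidence covers one strain, and some pairings show no disturbance, so the expected direction is only a starting point.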